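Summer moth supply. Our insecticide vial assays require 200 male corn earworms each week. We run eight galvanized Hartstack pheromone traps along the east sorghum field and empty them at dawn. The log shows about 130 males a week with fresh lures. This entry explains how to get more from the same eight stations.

1. Cover four traps in white cheesecloth, tying cone and collector separately and leaving openings clear. Males apparently steer by brightness against foliage as well as scent, so gray wire underperforms.
2. Pair each with a bare trap, using identical lures. Swap positions nightly to balance location effects.
3. Compare raw counts and each trap's share of its pair's nightly total, because moth numbers fluctuate.
4. Cover the rest if wrapping helps. Schedule assays from your own counts, since the gain ranges unpredictably from modest to severalfold.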